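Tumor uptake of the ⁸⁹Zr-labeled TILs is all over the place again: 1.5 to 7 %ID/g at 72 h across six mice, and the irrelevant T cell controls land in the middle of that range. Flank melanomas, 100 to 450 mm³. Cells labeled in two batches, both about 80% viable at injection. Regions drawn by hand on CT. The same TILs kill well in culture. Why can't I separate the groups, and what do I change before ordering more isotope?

My best bet is that the spread in tumor size is swamping any specific signal. Across 100 to 450 mm³, perfusion, necrosis and partial-volume losses all differ, and six mice can't average that out. Irrelevant T cells also enter tumors, and killing in culture doesn't guarantee better homing.

Before ordering, plot uptake against tumor volume, marking each point by batch and group. Then work through these in order:

- If uptake tracks size, use tumors of about 150 to 250 mm³ next time and randomize by volume. Implant extra mice so you can be selective.
- If it splits by batch, or bone uptake is high, suspect cell damage and released label. Viability of 80% is marginal, so aim for over 90%, remove dead cells before labeling, and start around 10 to 20 kBq per million cells. Wash until the supernatant holds under 5% of the activity, and label both groups side by side. If bone stays hot, deferoxamine from before injection through the last scan helps mice excrete released ⁸⁹Zr, but keep an untreated group, since its effect on tumor signal and T cell function is uncertain.
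- If values shift when a blinded colleague redraws the regions, measurement is contributing. Use one CT-based rule, avoid adjacent bone, and weigh and gamma count excised tumors as your reference.
- If low values go with hot tails, delivery is the problem. Subtract both tail and residual syringe activity from the injected dose.

The most useful design change is to put antigen-positive and antigen-negative tumors on opposite flanks, ideally using a matched antigen or MHC knockout. Each mouse then controls for its own dose and cell batch. Keep the irrelevant T cells, matched for activation and expansion.

I'd pilot that without isotope, using dye-labeled TILs and controls mixed 1:1 and reading their ratio in tumor and spleen by flow at 24, 72 and 120 hours. If the TILs are enriched, use the best time point and the observed variance to plan the PET study. If their advantage comes mainly from local proliferation, ⁸⁹Zr will miss it because division adds no signal, so use flow or a reporter gene instead.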